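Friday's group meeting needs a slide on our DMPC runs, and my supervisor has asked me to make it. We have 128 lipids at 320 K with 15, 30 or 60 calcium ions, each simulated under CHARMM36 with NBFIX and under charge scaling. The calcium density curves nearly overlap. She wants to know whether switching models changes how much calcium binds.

A slide saying "no change" could hide a large binding deficit under NBFIX, which keeps ions off lipid oxygens while letting them linger, hydrated, equally deep. My vertical axis should show the average number of distinct ions within 0.325 nm of a phosphate or carbonyl oxygen, divided by 128. My horizontal axis should show bulk calcium, calculated as 55.5 M times ions per water far from the bilayer. A footnote will say that phosphatidylserine needs its carboxylate oxygens counted too, and that either model might bind more there.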